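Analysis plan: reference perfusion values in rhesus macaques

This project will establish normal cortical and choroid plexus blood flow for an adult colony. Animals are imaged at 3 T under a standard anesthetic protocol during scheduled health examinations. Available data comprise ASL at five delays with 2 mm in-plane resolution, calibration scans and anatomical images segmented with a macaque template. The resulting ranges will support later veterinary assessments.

Cerebrospinal fluid (CSF) will be modeled alongside gray and white matter. Labeled water persists in CSF, so conventional two-tissue correction would build excess signal into the reference ranges. Human guide values are about 10% for cortex and 30% for plexus. They may not transfer to macaques, and the accuracy benefit has only simulation support.

All three fraction maps will be aligned to the ASL data, with the plexus verified as gray matter. An arterial term will be fitted alongside the Buxton model and removed. At each delay, difference values within 5×5 kernels will be regressed on the three fractions with no intercept. Perfusion will come from a kinetic fit to the gray matter coefficient, using a plexus region that takes in surrounding fluid.

To establish the effect in this species, we will refit without CSF and chart the percentage difference by delay and gray matter fraction. It should be greatest beside fluid spaces.

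No reference range for blood–CSF exchange will be issued, because the CSF coefficient also captures arteries passing through the fluid.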